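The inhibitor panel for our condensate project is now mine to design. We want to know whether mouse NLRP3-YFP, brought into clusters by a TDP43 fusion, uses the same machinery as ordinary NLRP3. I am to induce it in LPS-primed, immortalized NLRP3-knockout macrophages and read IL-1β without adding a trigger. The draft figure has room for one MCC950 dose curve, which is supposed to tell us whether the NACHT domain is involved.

A quick version of this figure would show a flat curve and wrongly present it as proof of NACHT bypass. This fusion resists MCC950 at up to 10 µM, even though the binding site is unmutated and the drug is there before the protein. Clustering probably loosens the closed NACHT conformation that MCC950 holds, but my design does not depend on that explanation.

First, and most important, I need compounds that suppress the fusion. I will titrate RRx-001 at 0.1–0.5 µM and oridonin at 0.5–2.5 µM. CY-09 at 1.56–6.25 µM would serve too. G5 works at 0.31–1.25 µM, but it acts indirectly by inhibiting deubiquitinases, so I will leave it out.

Second, I need evidence that each stock is active. Wild-type NLRP3 stimulated with nigericin will provide that, including for MCC950.

Third, I need to recognize a fall in IL-1β caused by poor priming, sick cells or a downstream block. A trimerized pyrin domain signals without NACHT, so I will run it alongside and accept only doses that spare it.

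Fourth, the drugs go in 30 minutes before LPS and inducer. I cannot count on shutting down activity once it is established.

Fifth, I will take supernatants at about 11 hours for the ELISA. Each value becomes 100 × treated/vehicle, using the vehicle wells of that same construct.

Sixth, the domain question gets its own test. I will put a Walker A mutation into the TDP43 fusion to disable ATP binding and compare its expression with the parent's. Lost activity at similar expression will mean that NACHT is still needed.

I will redraw the figure with RRx-001 and oridonin as the inhibited controls and rest the NACHT conclusion on the Walker A comparison.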